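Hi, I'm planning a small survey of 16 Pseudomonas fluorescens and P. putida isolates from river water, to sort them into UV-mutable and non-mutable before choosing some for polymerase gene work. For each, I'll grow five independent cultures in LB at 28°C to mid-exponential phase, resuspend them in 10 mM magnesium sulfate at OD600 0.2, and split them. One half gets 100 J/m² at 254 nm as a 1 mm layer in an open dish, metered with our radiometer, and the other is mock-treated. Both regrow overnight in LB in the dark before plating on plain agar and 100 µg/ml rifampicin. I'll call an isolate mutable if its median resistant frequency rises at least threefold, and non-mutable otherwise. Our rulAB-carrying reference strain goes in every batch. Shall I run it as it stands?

We begin with cells in a matched growth phase, suspended in a salt solution that barely absorbs UV. A 1 mm layer at OD600 0.2 should shade itself only modestly, and the open dish and radiometer take care of delivery. Afterwards, photolyase could erase the lesions, but dark regrowth addresses that.

Each damaged cell can then repair accurately, mutate or die, and we are not measuring death. Pseudomonads vary widely in UV tolerance, and 100 J/m² could kill nearly all of a sensitive isolate. Suppose we carry 10⁸ cells forward and induce one resistant mutant per million survivors. At 10% survival we have about ten mutants, but at 0.01% we have only a one in a hundred chance of having any. These figures are illustrative, but they show how a mutable isolate could lose its entire signal.

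Overnight growth then lets mutations become fixed and expressed, but it can also refill the tube and conceal the killing. Plain agar counts at that stage would look normal. Our five cultures and median protect us from spontaneous jackpots, but not from a bottleneck shared by all five. The rulAB reference cannot reassure us either, since those genes tend to improve UV survival. At the final plating, intrinsic rifampicin resistance would be obvious in the mock half, so it should not mislead us.

I am confident that the design cannot yet support a non-mutable call, although we do not know that any isolate will be overkilled. We should first plate each isolate immediately after 0, 10, 30 and 100 J/m², then run the survey at doses giving roughly 10% survival. We should also count survivors before regrowth in the survey itself, and treat a negative from too few survivors as undetermined.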